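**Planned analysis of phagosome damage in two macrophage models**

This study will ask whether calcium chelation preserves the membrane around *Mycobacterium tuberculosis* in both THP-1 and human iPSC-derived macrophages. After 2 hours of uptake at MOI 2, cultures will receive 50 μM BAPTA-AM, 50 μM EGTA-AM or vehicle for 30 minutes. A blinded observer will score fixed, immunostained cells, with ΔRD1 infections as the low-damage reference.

All samples will be co-stained for galectin-3 and galectin-8. The primary endpoint in every arm will be the proportion of bacterial compartments positive for galectin-3, whatever their galectin-8 status. Each chelator will be compared with vehicle within independent infections, separately for each cell model.

Galectin-8 is unsuitable for this endpoint because, in both models, 50 μM BAPTA-AM prevents it from accumulating on phagosomes that are still damaged. Galectin-3 recruitment continues. Galectin-8 positivity will therefore be a separate endpoint describing a Ca²⁺-dependent response, and no composite score will be calculated. We will also tabulate double-positive compartments as a proportion of galectin-3-positive ones to show any under-reporting.

Galectin-3 detects only part of the damaged population and is not a validated gauge of leakage. Its expected increase in BAPTA-AM-treated THP-1 cells will not be presented as greater permeability. If both markers decrease, or galectin-3 is unscorable, any protection claim will require a direct leakage assay, beginning with preloaded dextran release.

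Absent galectin-8 with retained galectin-3 will be classified as persistent damage.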